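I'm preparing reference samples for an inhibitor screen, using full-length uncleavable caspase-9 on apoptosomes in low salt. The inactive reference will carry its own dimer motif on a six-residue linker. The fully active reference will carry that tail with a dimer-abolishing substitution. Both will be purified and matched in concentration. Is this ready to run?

Unequal enzyme amounts would be the usual worry, but your matching covers that. My concern is trusting one small change to erase a function, because a remnant can have a large effect. In plant cells, slight leakage from an uninduced hormone-making gene can already promote growth.

Your mutant motif is kept next to an intact binding site, where even feeble affinity may suffice. Your active reference would then read low, leaving the screen no range.

Under your conditions, a point-mutant tail can indeed abolish activity, probably through residual binding. This more strongly dimerizing form may also clasp the tail harder. Substitute a scrambled motif, preserving composition and linker while moving the key contacts out of register. Before screening, compare both fusions with equally concentrated unfused enzyme on apoptosomes in your screening buffer. Proceed when the native tail inhibits and the scramble matches unfused enzyme.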